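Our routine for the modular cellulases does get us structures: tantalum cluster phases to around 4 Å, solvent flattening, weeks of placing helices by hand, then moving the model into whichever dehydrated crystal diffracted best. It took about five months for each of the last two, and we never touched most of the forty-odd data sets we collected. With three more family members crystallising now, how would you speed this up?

I would replace most of the hand building with domain-wise molecular replacement and cross-crystal averaging. Your crystals are probably non-isomorphous enough that those unused data sets contain substantial phase information.

For each new protein, trim linkers and low-confidence regions from an AlphaFold prediction and search in Phaser, catalytic domain first, also trying your two solved structures. Go straight to the best-diffracting crystal. If that works, you may not need tantalum at all.

When it fails or leaves modules missing, get tantalum phases as usual, but average before building. Process everything automatically, cluster by cell and intensity correlation with BLEND or xia2.multiplex, and merge within clusters. Average first in DMMULTI with a set close in cell to the tantalum crystal (1 to 2% off can suffice), even if it diffracts modestly, judging it by I/σ and Rpim. Strong dehydration can shift modules in ways a crude mask and single operator cannot follow. Then use each module's improved, cut-out density to locate it by molecular replacement in four to six good, distinctly different sets, including your best dehydrated one, and rerun with separate masks and operators per module. Extend gradually from about 5 Å to the best limit. At around 3 Å or better, ModelCraft or Buccaneer should do much of the tracing. At lower resolution, dock predicted modules and adjust them in ISOLDE.

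Rehearse this now on one solved project, starting from the original tantalum phases and scoring maps against the final model. That gives you working scripts and shows how many crystals are worthwhile, and whether the order matters for your proteins. For the new proteins, collect a deliberate dehydration series, including untreated and mildly dehydrated crystals.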